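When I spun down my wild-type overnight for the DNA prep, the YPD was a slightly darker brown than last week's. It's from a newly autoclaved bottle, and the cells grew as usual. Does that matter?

No, that's fine, so carry on with the prep. YPD darkens when glucose reacts with amino compounds in the autoclave, and the shade varies with how long the bottle stayed hot. Your cells grew normally, and the DNA won't be affected. Just pour off the medium well, and rinse the pellet in 1 ml of water if much is left.

For more consistent batches, which helps with growth curves or expression work, autoclave the yeast extract and peptone in 900 ml, then add 100 ml of sterile 20% glucose.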